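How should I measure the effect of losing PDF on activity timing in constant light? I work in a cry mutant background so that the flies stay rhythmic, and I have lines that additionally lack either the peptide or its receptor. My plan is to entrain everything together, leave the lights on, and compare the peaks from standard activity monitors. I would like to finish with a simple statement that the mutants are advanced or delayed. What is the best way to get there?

Run every genotype at several light intensities, such as 30, 300 and 1,000 lux at the tubes. The visual system still detects light without CRY, and once PDF signaling is also gone, phase depends on brightness for reasons that remain unsettled. Peptide mutants can look hours late in dim light and hours early in bright light, while the receptor mutants' delay can disappear. Your cry controls will look steady throughout.

Use about 30 flies per genotype per level, with matching temperature and entrainment. Take each fly's fitted cosine peak on day two, since double mutants lose their rhythm after several cycles. Keep recording through day nine so that you can report rhythmicity and period too.

For each level, find the mutant circular mean minus the control circular mean, call it d, and compute ((d + 12) mod 24) − 12. Bootstrap flies to test whether it changes with brightness, add intermediate levels if it jumps by nearly twelve hours, and repeat the experiment. You get your simple statement only if the sign holds everywhere. Otherwise, report each direction with its intensity.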